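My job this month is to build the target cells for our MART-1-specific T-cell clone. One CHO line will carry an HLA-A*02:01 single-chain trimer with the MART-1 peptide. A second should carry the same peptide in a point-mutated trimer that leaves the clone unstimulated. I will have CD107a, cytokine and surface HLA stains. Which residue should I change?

A mutation that silences one T-cell receptor can leave another responding. K66A, the standard pick, still activates a hepatitis B-specific line, so I can't assume it gives me a negative. V152E silences both that line and an unrelated receptor, so I'll build it first, using mature heavy-chain numbering.

Its effect on our clone is unknown. I'll compare mutant and wild-type MART-1 trimers at matched surface HLA-A2, so that poor expression can't pass for silence. I'll keep V152E only if wild type activates our clone and the mutant resembles untransfected cells.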